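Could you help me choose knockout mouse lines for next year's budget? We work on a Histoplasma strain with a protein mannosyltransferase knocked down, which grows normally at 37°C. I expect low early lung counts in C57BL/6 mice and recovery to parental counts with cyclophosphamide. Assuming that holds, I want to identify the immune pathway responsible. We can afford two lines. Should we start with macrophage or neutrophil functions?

Hold the order until you know how the strain grows at 38°C. Mice approach that temperature every night, and cyclophosphamide lowers their temperature by about 1°C. The Histoplasma pmt2 mutant is normal at 37°C yet barely grows on agar at 38°C, and some related knockdowns share that weakness. For such strains, cooling is the likely source of rescue, though broad immunosuppression remains possible.

Start by comparing parent, knockdown and a restored control at 36, 37 and 38°C, on agar and in broth, with medium temperatures verified to ±0.2°C. Over at least three independent runs, see whether the knockdown's growth rate divided by the parent's falls with heat. Add day and night core temperature recording to both arms of your drug experiment.

Should the strain selectively fail at 38°C, expect no rescue from depleting most alveolar macrophages or circulating neutrophils. Spend first on trying to warm treated mice to control temperatures, where loss of rescue would support cooling. Commit the knockout budget only once relative growth and viability prove steady across body temperatures, or rescue survives warming.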